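Estimating dengue prevalence from routine blood counts is meant to spare a new clinic confirmatory testing. Several methods assume that cases and non-cases each look the same at every site. Their estimates can run high, probably because other local differences get read as disease. Whatever a model holds constant can export its error.

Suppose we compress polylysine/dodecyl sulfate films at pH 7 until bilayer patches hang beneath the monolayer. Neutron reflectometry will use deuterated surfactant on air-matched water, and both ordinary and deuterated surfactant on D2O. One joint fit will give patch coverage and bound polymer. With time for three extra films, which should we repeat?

The answer depends on treating different samples as identical. If they differ, the adjustable numbers make up the difference. Here isotopic mixtures are the clinics, and imposing patches on a film without them could shrink the fitted bound polymer. Repeats would only make that error look precise.

Polylysine is merely suspect, but with polyethylene imine, about 40% coverage in the first two mixtures can become undetectable in the third, for unproven reasons. So repeat each mixture once. Simulate each beforehand from zero coverage upward. Then share the monolayer parameters, but fit the patches and their attached polymer separately, allowing zero. Keep that separation only if it clearly improves the fit.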